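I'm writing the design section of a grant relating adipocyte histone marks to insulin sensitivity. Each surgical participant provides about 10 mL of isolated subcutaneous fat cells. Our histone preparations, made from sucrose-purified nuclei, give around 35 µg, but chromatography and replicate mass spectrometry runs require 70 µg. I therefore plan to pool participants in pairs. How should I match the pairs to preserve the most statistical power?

You may not need pairs. Pooling halves your independent observations, and the shortage behind it probably arises while purifying nuclei. Fat cells have so little cytoplasm that you can extract them whole, plausibly obtaining around 100 µg per person with histones still the majority.

Pilot this before fixing the design:

1. Cover drained adipocytes with 0.33 M sulfuric acid, initially volume for volume, and promptly apply five Dounce strokes.
2. Float the oil at 250 × g for 10 minutes and aspirate it.
3. Recombine all that remains, including the pellet, and rotate for 2 hours at 4°C.
4. Centrifuge cold for 60 minutes at 100,000 × g, then recover the soluble protein with 25% trichloroacetic acid.

This route has had little independent validation, so check both protein yield and H3 and H2B recovery, blotting extract against equal cell equivalents of input. If individual samples reliably exceed 70 µg, base your power calculation on individual participants. Use one preparation throughout, and leave the earlier nuclear extracts out of the analysis so that handling differences cannot masquerade as biology.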